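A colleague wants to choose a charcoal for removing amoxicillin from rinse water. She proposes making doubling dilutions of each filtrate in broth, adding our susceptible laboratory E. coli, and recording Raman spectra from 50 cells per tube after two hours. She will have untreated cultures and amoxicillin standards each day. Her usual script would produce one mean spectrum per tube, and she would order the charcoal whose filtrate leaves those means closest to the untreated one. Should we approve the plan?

The analysis needs changing, because a filtrate that still inhibits growth could look clean. In susceptible laboratory E. coli, two hours of amoxicillin moves some cells' spectra in one direction and others in the reverse direction, so they partly cancel in a mean. Near the minimum inhibitory concentration (MIC), the lowest dose that stops growth, about half the cells also look unchanged, which weakens the mean further.

She should begin with the standards, near and above the MIC, measuring about 50 cells per dose and 50 untreated cells that day. She should remove glass and fluorescence background, normalise over 650–1750 cm⁻¹, and subtract the control mean from every spectrum. The essential step is then to plot individual treated and control cells on the first two principal components, the directions of greatest variation, keeping doses and days apart.

A one-sided shift with a clear mean would justify trying her script first. No shift would call for checking signal quality and confirming drug activity by plating. If treated cells extend past the controls on opposite sides, she should try the following.

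1. Collect an amoxicillin library of control-subtracted spectra at 532 nm and 15 seconds per cell. Label untreated cells "no effect" and cells at inhibitory doses "effect".
2. Train a support vector machine on the full spectra with a radial kernel, which lets this classifier draw a curved boundary.
3. For each filtrate dilution, measure eleven treated cells and eleven controls, process them as before, and take the majority verdict of the treated cells.
4. Find the dilution at which the verdict flips. A filtrate that needs more dilution has more activity left.

Voting is workable, but it has not been shown to outperform averaging. She should score both against growth tests on days excluded from training, including resistant strains, and rank the charcoals with the more accurate one.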